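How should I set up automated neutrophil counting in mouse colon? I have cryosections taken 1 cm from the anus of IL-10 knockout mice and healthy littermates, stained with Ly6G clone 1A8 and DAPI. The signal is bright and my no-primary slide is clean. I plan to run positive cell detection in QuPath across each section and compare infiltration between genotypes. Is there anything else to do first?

Change the stain first. Distal mouse colonocytes express Ly6G strongly even in healthy animals, whereas proximal epithelium has little or none, so epithelial cells could make up most of your detections. This is real expression, which neither a clean control nor a higher threshold corrects.

Stain adjacent sections for neutrophil elastase, E-cadherin and DAPI. Classify the epithelium first, then count only cells that have elastase and lack E-cadherin. Your healthy littermates should score near zero. If detections form continuous rows along the surface, you are probably still counting colonocytes.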